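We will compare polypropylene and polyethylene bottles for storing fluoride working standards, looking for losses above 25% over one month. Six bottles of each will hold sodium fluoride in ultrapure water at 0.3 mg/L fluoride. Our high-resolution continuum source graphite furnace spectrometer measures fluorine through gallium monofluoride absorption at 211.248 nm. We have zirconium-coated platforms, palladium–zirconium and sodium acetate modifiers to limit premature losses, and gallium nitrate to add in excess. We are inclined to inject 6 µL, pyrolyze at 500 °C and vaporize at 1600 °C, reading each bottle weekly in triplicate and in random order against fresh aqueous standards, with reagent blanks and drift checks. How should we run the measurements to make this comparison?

At 0.3 mg/L, each 6 µL injection delivers 1.8 ng of fluorine, and a 25% loss removes 0.45 ng. Gallium monofluoride absorption detects amounts in the picogram range, so sensitivity is ample, and your fresh standards will define any curvature in the response. Even with 5% scatter between bottles, six of each gives a standard error of about 3% on the difference, well below the effect you care about.

Inside the furnace, fluoride could escape as hydrogen fluoride while the acidic gallium solution dries, or gallium could leave before the molecule forms. Sodium acetate counters the first by buffering the acid and holding fluoride as a salt, while palladium and zirconium help retain the reactants through a mild 500 °C pyrolysis. Vaporization at 1600 °C then suits molecule formation. Any remaining fractional loss should affect samples and standards equally, since both are fluoride in water.

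The platform will also age over hundreds of firings, as its coating wears and modifier residues build up. That could change sensitivity between weeks and mimic a storage loss. However, fresh calibration resets the scale each session, drift checks reveal changes within it, and random order keeps those changes from favouring either plastic. Reagent blanks cover background fluorine.

In the bottles themselves, the water will absorb carbon dioxide and settle near pH 5.6. Hydrogen fluoride has a pKa near 3.2, so less than 1% of the fluoride will be protonated, and that fraction is highly soluble. Water loss through closed bottles over a month is far too small to conceal a 25% decline. Leached metals could compete for fluorine, but trace amounts are unlikely to rival your excess gallium.

Run the measurements as you propose, with 6 µL injections, pyrolysis at 500 °C, vaporization at 1600 °C and weekly randomized triplicates against fresh standards. I am confident that this design, with its six independent bottles per plastic, will reveal a loss above 25% if either material causes one.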